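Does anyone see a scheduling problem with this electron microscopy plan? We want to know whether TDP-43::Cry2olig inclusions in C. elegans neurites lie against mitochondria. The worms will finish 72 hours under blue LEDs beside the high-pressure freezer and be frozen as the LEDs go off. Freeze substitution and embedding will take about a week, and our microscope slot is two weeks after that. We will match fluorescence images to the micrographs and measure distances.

Your schedule is fine. Waiting becomes a problem when worms remain alive after the blue light ends. In animals with low levels of the wild-type fusion, neurite inclusions last through six hours of darkness, looking immobile in one-minute bleaching tests, but fade out by approximately twelve. Experience differs among labs, which is why people planning live assays should follow inclusion counts in their own strain before allowing a delay.

You are freezing at lights-off. That stops the biology, and freeze substitution and embedding then preserve the structure. The three weeks that follow are processing and storage time, so a series of counts in darkness would add nothing to your answer.

Have the carriers ready beforehand, load promptly and hold the frozen samples in liquid nitrogen until substitution. Use an embedding protocol that preserves fluorescence, and process unilluminated siblings in parallel. Then align the two kinds of image and measure from each inclusion's edge to the nearest mitochondrion in well-preserved neurites. Describe the distances as those at the end of induction, and keep your microscope slot.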